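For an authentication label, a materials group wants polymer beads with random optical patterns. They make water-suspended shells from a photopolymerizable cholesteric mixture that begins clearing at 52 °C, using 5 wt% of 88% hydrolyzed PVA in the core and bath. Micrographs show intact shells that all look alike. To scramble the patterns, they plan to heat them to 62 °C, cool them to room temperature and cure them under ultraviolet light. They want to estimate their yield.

The telling detail is that curing comes after cooling from the isotropic phase, so the shells must regain cholesteric order while they are still liquid.

**Question 1. Why would a count at 62 °C give a misleading yield?**

It would precede the dangerous step. With 5 wt% of 80–89% hydrolyzed PVA, shells can tolerate heating and then rupture within seconds as order returns, leaving few to cure. The surface activity that makes this grade attractive during production does not ensure survival here, and a higher molar mass is no remedy.

**Question 2. What should the group change, and will they still get random patterns?**

They should confirm the clearing onset of the complete reactive mixture and decide whether they need to cross it. If they do, both core and bath should contain at least 98% hydrolyzed PVA, dissolved at 90–95 °C. Suitable choices at 5 wt% are 98% at 13–23 kg/mol and 99+% at 85–124 kg/mol. On heating, the former permits a few focal conic domains on the thin side, while the latter stays tangentially anchored until clearing. Cooling then gives irregular fans with randomly oriented helices, which suits their purpose.

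If focal conic patterns would do, they could instead use 1 wt% Pluronic F-127, which starts switching anchoring roughly 14 K below clearing, and cure the shells warm without ever clearing them.

**Question 3. How should they establish the yield before committing a batch?**

They should count a small sample and run the entire program, approaching clearing at about 0.3 K/min and starting a video before cooling. Evenly growing birefringence is associated with survival, and isolated bright islands with failure. The yield is the final intact count divided by the initial count. If shells burst, hydrolysis should be raised before the ramp is altered. This check matters because the survival evidence is qualitative, comes from one mixture family and does not cover repeated cycles.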